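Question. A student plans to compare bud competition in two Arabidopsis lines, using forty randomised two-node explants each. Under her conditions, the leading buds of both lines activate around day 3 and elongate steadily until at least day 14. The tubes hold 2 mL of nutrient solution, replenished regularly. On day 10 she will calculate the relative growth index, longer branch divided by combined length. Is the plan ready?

Model answer. A response is being judged on a single date, which is risky if an early effect can wear off beforehand. In this assay, that happens when a dominant branch stops growing and releases its neighbour. The neighbour catches up, the index falls, and buds that competed strongly look as though they grew together.

That sequence needs the leader to slow or stop before scoring. In both these lines, it continues steadily for at least four days beyond the measurement, so release after arrest cannot have lowered the index. The plan is ready. She should measure both branches on day 10, compare the index among explants with an active bud, and give the percentage of active explants for each line as usual.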